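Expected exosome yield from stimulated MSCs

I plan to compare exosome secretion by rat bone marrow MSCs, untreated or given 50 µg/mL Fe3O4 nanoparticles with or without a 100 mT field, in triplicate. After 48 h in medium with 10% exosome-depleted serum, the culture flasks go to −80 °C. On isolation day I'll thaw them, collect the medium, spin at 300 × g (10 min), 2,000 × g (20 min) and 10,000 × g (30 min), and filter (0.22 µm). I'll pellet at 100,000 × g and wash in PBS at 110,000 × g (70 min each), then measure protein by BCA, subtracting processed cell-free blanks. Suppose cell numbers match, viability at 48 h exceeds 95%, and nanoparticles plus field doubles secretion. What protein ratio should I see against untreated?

Let's follow one cell. For 48 hours it sits attached, healthy and releasing vesicles. Then its flask goes to −80 °C with the medium still on it and no cryoprotectant. Ice forms, salts concentrate and its membranes rupture. On thawing, it spills ER fragments, endosomal vesicles, ribosomes and protein complexes into the medium we are about to collect. Our 95% viability describes the cell before any of this happened.

Will the cleanup rescue us? The early spins remove nuclei and large debris, but small membrane fragments reseal into vesicles that pass a 0.22 µm filter and pellet at 100,000 × g. Washing pellets them again, and cell-free blanks contain none to subtract.

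Now we size it up. If untreated cells secrete S and freezing adds debris D, we measure (2S + D)/(S + D), with similar D because cell numbers match. Debris merely equal to secretion already lowers the ratio to 1.5. As rough estimates, a million cells contain hundreds of micrograms of protein but yield only around a microgram in exosomes. If a few percent of cell protein reaches our pellet, D is about ten times S, giving 12/11.

We should therefore expect a ratio near 1, roughly 1.0–1.2, despite truly doubled secretion. To fix this, we collect medium from the living cells at 48 hours, run at least the 300 × g and 2,000 × g spins, and freeze only the supernatant. The ratio can then approach 2, and a calnexin blot can check for ER contamination.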